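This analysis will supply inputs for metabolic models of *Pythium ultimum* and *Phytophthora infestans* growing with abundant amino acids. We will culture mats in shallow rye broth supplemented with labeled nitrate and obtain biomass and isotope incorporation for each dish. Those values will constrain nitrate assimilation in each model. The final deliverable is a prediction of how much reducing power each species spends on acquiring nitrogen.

The customary approach takes constraints from any mat still adding biomass, but such a mat may have almost no free amino acids around it. Both species keep growing beyond 80% coverage, when that supply is essentially spent. *Ph. infestans* then incorporates much more nitrate than it does early, while *Py. ultimum* stays about the same. Late samples would therefore inflate the predicted cost for one species in particular.

We will instead fit the models to cultures taken near 20% coverage, with timing piloted separately for each species in a single batch of broth, 3 mm deep. Each culture's medium will be cleared of protein with sulfosalicylic acid and measured by amino acid analyzer. The target is about 1.5 mM, or half the uninoculated reference. Our limits of 40–70% remaining are a judgment call, so residual concentrations will accompany every estimate.

Late growth will not be assigned to internal reserves or to broth protein, since neither source is established and this assay cannot distinguish them. Only early cultures within the limits will supply model constraints.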